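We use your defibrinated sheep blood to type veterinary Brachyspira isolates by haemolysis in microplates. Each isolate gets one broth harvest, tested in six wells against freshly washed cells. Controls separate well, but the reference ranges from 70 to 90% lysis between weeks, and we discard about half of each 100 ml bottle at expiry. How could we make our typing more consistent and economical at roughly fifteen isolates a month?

Order smaller, fresher amounts of blood and replicate cultures rather than wells. Blood ageing and harvest variation are the likeliest causes of drift.

1. Ask us about 25 or 50 ml packs on a standing order, and test in one or two monthly batches at similar blood ages.
2. Replace six wells with three independent cultures in duplicate, standardising inoculum and harvest density, since haemolysin yield depends on growth.
3. Adjust washed cells to the same fully lysed absorbance each time.
4. Express results relative to the reference on that plate, include a weakly haemolytic control and repeat borderline isolates.
5. Call B. hyodysenteriae weak only if it stays clearly below a density-matched strong reference at two harvests, since some strains catch up in denser cultures (how often is unknown). Try OD600 0.25 and 0.55, sampling later if activity is still rising.

To locate the drift, test two separate reference harvests against both old and new blood. Differences between bottles implicate the blood, while differences between harvests mean culture timing needs tightening.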